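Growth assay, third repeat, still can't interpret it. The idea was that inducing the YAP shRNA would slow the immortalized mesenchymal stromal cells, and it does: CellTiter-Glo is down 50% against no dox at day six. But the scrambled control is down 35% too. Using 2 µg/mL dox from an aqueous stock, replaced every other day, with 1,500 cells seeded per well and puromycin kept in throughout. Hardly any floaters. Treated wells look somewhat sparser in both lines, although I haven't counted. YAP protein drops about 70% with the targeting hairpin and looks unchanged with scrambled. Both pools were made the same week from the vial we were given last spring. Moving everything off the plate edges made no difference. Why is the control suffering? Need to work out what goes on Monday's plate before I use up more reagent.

My best bet is the doxycycline itself. At 2 µg/mL for six days, it can inhibit mitochondrial translation and slow growth without killing cells. CellTiter-Glo measures ATP, so it may also exaggerate the loss, although your sparser wells suggest some of it is real.

Next is a burden from inducing the scrambled hairpin, through off-target effects or overloaded RNAi machinery, which would call for less dox or a different control sequence. Puromycin may add stress too, so leave it out during the assay.

On Monday, plate parental, scrambled and shYAP cells at 0, 0.1, 0.5 and 2 µg/mL dox in triplicate. That's 36 inner wells. Keep the seeding density, and change the medium on the same schedule in every well. Read day six by counting Hoechst-stained nuclei, which saves your CellTiter-Glo, and photograph along the way to check that the untreated wells aren't reaching confluence. Set up larger wells of both pools at the same doses for a YAP blot at 72 to 96 hours.

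If parental cells slow as much as scrambled, it's the dox, and you should use the lowest dose that still knocks down YAP. If parental cells are fine but scrambled slows, it's the induced construct, so switch to another control, such as a luciferase hairpin. If scrambled counts barely fall even at 2 µg/mL, much of the 35% was ATP per cell, and you should stay with counting. Should no dose separate knockdown from toxicity, use siRNA or a constitutive hairpin in freshly transduced cells.

If parental cells slow even at 0.1 µg/mL, ask whoever gave you the vial how they were immortalized. If it was with a Tet-Off system, dox may be shutting down the immortalizing genes, which would also call for a knockdown without dox.

For now, shYAP retains 50% of its signal against 65% for scrambled, which is about a 23% further reduction. That could well be a real YAP effect, but confirm it with a second hairpin and a drop in CTGF or CYR61 mRNA.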